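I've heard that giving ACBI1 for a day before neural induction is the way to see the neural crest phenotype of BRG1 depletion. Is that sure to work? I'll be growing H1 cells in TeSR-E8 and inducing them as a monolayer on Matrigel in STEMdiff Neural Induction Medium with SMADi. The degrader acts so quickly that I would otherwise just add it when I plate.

Yes. For those cells and that protocol, a 24-hour pretreatment followed by continued dosing gives crest cells and elevated PAX3 and MSX1. Beginning at plating gives neither, fast as the degradation is. The reason for the difference is still unknown, but you can rely on the schedule.

Put 0.5 µM ACBI1 into the TeSR-E8 a full day ahead, and treat a parallel culture with vehicle. The next day, replate as single cells at 200,000 per cm² in your induction medium, supplemented with 10 µM Y-27632 and compound. Then change the medium daily through day 9, always including SMADi and compound.

Be sure to carry the drug into induction. Removing it at plating gives no crest, and you need it on until day 2 to get the full population.

On day 6, run all three of NGFR, SOX2 and PAX6 in a single flow panel, and look for about one cell in ten that expresses NGFR with neither of the other markers.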